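Which diluent makes platelets clump more strongly? In citrated blood stimulated with the peptide TRAP, saline with calcium wins after a half-hour rest, but plain saline appears to win just after collection. The reason is unknown. More generally, a ranking obtained at one fixed setting may belong only to that setting.

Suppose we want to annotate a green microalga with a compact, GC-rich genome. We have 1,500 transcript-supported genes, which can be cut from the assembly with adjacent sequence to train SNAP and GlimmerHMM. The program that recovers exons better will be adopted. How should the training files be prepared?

Cutting the genes out once would impose one length on both contenders, favouring whichever has its optimum nearer. The programs stand where the diluents stood, and flank length replaces the delay. In protozoan DNA, 1,000-base flanks can leave SNAP ten exon points below its score at 250, without hurting GlimmerHMM. That unexplained effect is only a suspicion in an alga, but it could make us adopt the wrong program.

Treat flank length as potentially equal in importance to gene number, and optimise it for each finder. Set aside tuning genes and a test chromosome. Export the remainder with 250, 500 and 1,000 bases per side, and train both programs on all three. Retain each program's best export by tuning-set exon accuracy before making the final test.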